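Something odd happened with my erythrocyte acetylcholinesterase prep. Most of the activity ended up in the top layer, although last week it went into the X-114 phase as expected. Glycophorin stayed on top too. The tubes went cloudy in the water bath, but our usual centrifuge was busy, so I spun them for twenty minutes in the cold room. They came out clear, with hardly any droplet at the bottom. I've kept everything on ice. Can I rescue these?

Yes, almost certainly. The cold spin took the samples below the cloud point of Triton X-114, about 22°C, so the detergent redissolved and the enzyme stayed with it in the top layer. Storage on ice should have preserved the activity.

Recombine any layers you separated, including the droplet, and mix on ice until uniform. Warm at 30 to 37°C for five to ten minutes until cloudy, then spin in a warm or room-temperature rotor. Three to five minutes at about 10,000 g suits microtubes, while larger tubes need about ten minutes at 1,000 to 2,000 g. Take off the upper layer promptly, before it cools.

With 1 to 2% detergent, expect an oily lower phase of roughly a tenth to a fifth of the volume. If it is still tiny, or you discarded some, add about 1% more precondensed Triton X-114 and repeat. Try one tube first and assay both phases at matched detergent concentrations, checking that they add up to the input.

Glycophorin is a poor guide to success, because its heavy glycosylation can keep it in the aqueous phase even in a good separation. Go by the droplet size and the return of acetylcholinesterase activity to the lower phase.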